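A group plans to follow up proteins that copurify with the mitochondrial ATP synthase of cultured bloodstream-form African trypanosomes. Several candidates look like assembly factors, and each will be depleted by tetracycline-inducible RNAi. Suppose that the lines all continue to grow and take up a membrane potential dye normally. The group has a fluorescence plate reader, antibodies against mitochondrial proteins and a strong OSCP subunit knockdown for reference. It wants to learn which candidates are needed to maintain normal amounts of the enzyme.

**1. Would normal growth, normal staining and a small change in oligomycin sensitivity rule a candidate out?**

No. Bloodstream cells can lose over 90% of the structural subunit Tb1 or OSCP and still grow and stain normally. Their oligomycin IC50 falls only about twofold. Their IC50 for carboxyatractyloside, which blocks the carrier that imports ATP into the mitochondrion, falls tenfold or more. Depleting an assembly factor might produce a similarly large shift, so test the candidates with both drugs.

**2. How should the group run and score the plates?**

Induce RNAi for four days with 1 µg/ml tetracycline. Seed induced and uninduced cells at 500 per well in 200 µl. Cover 0.98 to 4000 µM carboxyatractyloside in one series and 9.78 to 5000 ng/ml oligomycin in another, with drug-free wells for every culture. After 72 hours, add 20 µl of 125 µg/ml resazurin, and read fluorescence 24 hours later.

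Normalize each curve to its own drug-free wells, fit the IC50 and calculate shift = uninduced IC50 / induced IC50. Parental cells with and without tetracycline give the background scatter, and the OSCP line is the positive control. Before scaling up to a large screen, compare both drugs on that line and on a roughly 50% carrier knockdown. A drug that gives a large shift with carrier loss alone cannot identify ATPase loss by itself.

**3. What evidence identifies a candidate as necessary for normal enzyme levels?**

Native blots do. Strong structural-subunit knockdowns also lose about half their carrier protein, which may contribute to their carboxyatractyloside sensitivity. Run blue native immunoblots, looking for fewer FoF1 monomers and dimers and more free F1, and blot for the carrier too. To test function, add 1 mM ATP to cells in 2 ml of assay buffer containing 5 µM safranin O and 4 µM digitonin, and look for weaker polarization. That signal needs both enzyme and carrier.

Blot the negative lines before discarding them, and advance the candidates whose depletion reduces assembled complexes.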